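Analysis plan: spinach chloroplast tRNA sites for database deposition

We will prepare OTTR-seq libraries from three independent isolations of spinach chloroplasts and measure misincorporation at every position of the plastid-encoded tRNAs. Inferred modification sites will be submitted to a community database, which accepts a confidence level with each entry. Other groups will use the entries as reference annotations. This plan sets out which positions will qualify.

Rate cutoffs will be chosen for each reference base. In archaeal tRNA sequenced by this protocol, G and C positions lacking known modifications misincorporate more than A and U, plausibly owing to base-intrinsic error, and often pass both 5% and a base-specific test. Should chloroplast libraries behave similarly, a blanket 5% rule could deposit nonexistent modifications.

Mature tRNA reads will be analysed with a beta model, comparing each site with the 75th percentile of its base's rates. Significance will mean adjusted p < 0.05.

Unmodified transcripts will be processed alongside the samples. For each base, we will determine the proportion of well-covered control positions that are significant and exceed 5%. A common 5% cutoff will stand if all backgrounds lie well below it. A clear surplus at G or C will raise that base's cutoff to 10% in the first instance, with A and U remaining at 5%.

Uncalled positions will not be entered as unmodified. We will deposit significant sites above their cutoff as high-confidence, and other significant sites as moderate-confidence candidates.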